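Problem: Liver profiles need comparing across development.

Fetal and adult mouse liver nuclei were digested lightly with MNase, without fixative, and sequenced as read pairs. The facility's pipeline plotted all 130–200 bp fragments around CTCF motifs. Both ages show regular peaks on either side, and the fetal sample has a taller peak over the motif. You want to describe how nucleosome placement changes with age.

Reporting that adults lose a central nucleosome could misidentify the particle. CTCF-bound sites can leave fragments of approximately 122–137 bp or somewhat more, which this pipeline partly admits. The peak could reflect bound factor, fragile nucleosomes, or both.

**Fix:** Rebuild the flanking profile from 162–188 bp fragments, since lightly cut nucleosomes often keep some linker. Accept losing the 138–161 bp reads, and display 122–137 bp independently. Confirm that digestion was comparable, then treat both ages identically: tally midpoints in 10 bp bins, apply three-bin smoothing, and scale to the regional mean. The curves describe positioning rather than absolute occupancy.

**Check:** Central fragment sizes have varied from lab to lab, so these limits may not suit liver. Draw fragment length against midpoint offset for the more strongly bound sample. Place the nucleosome minimum beyond the central cluster while preserving the flanks. Short fragments should then peak where long ones dip.

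**Before concluding:** Perform H3 ChIP on light and heavier digests. Central H3 that declines with digestion points to fragile nucleosomes, which the long window can hide. Also perform CTCF ChIP at each age, because a shrinking central peak between intact arrays need not mean that CTCF has gone.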